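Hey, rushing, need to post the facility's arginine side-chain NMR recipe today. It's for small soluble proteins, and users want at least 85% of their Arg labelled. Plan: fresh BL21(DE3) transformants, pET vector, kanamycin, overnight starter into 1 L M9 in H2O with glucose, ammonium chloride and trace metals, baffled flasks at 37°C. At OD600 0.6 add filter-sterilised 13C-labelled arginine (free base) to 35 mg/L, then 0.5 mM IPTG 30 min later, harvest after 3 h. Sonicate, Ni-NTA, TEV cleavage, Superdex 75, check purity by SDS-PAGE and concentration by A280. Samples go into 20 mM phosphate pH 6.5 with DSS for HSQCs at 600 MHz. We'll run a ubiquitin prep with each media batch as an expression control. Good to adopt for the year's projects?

The 85% target depends on labelled arginine outcompeting what the cells make throughout expression. BL21(DE3) can synthesise its own from unlabelled glucose. Added arginine inhibits the first step of that pathway, so an auxotroph is not automatically necessary, but the inhibition lasts only while the supply does. Thirty minutes should allow uptake before induction, and this small amount of free base will not trouble the M9 buffer. Scrambling should be limited because ample ammonium keeps the main arginine degradation pathway largely off.

The amount supplied is less comfortable. A dose of 35 mg/L is about 0.2 mM. As a rough estimate, growth from OD600 0.6 to between 1.5 and 2 adds 0.35 to 0.6 g of dry cells per litre, requiring 18 to 30 mg of arginine. Polyamine synthesis consumes more, and a strongly expressed, arginine-rich target raises demand further. The label could therefore run low during induction, and any continuing synthesis would dilute it even before then. Some preparations might pass while others fall well short.

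Nothing in the listed checks would reveal this. The gel and A280 respond equally to labelled and unlabelled protein, and the ubiquitin preparation only demonstrates expression. A carbon HSQC shows the labelled molecules while the rest remain almost invisible, so a half-labelled sample would give the expected peaks at the expected positions. Its lower intensity could easily be blamed on relaxation or concentration error.

The recipe should be posted as provisional, with two changes. Raise the arginine to roughly 150 to 200 mg/L as a starting point, and measure incorporation by mass spectrometry on the ubiquitin control and each new target before promising 85%. With uniformly carbon-labelled arginine, each residue adds 6 Da, so ubiquitin's four arginines should give an average shift of at least about 20.4 Da out of a possible 24. A shortfall at the present dose is a real but uncertain risk, whereas it is nearly certain that the present checks would miss one.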